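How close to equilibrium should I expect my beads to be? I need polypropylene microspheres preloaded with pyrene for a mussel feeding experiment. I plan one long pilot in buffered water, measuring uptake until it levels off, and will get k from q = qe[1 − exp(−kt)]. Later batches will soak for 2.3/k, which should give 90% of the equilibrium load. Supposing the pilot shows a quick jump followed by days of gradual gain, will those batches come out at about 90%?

Taking 2.3/k from a curve forced through zero assumes that one timescale governs all the uptake. Your supposed pilot has two, and the fitted k will blend them, often exceeding the slow-phase constant about twofold and sometimes tenfold. The last part of loading depends on the slow phase, so expect batches to risk falling short of 90%.

Run the pilot with linear sorption and at most 10% depletion, then refit it twice. Omit (0,0) and fit q = qe − (qe − q0)exp(−kt), with q0 free. Provided q0 is below 90% of the plateau qe, the soaking time is ln[(qe − q0)/(0.1qe)]/k.

Even with a small q0, also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], starting from q(0) = 0. The extra parameters are the initial rate r0 and the transient's relaxation time τ. Read off when this curve reaches 0.9qe.

Check the late residuals and whether different starting values give the same answer. If the data cannot separate the two models, record both times and soak your batches for the longer one.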